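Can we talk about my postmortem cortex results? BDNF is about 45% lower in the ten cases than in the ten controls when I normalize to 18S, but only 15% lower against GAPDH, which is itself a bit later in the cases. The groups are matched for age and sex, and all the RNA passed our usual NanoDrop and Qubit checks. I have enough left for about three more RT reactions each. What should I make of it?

I wouldn't trust either number yet, because my first suspicion is that the case RNA is more degraded. NanoDrop and standard Qubit assays don't measure integrity, and the 18S signal often survives postmortem damage better than mRNA does. Normalizing to it can therefore make general mRNA loss look like a BDNF decrease. Your figures imply that GAPDH is about 35% lower relative to 18S, or 0.6 cycles.

Alternatively, GAPDH may really be lower through disease or neuronal loss, in which case 15% could understate the change. It's also possible that 18S is too abundant to measure accurately, which a dilution series of existing cDNA will reveal.

Before using another RT, run about 1 µL of each RNA on a Bioanalyzer or TapeStation for RIN and DV200. Get the brain pH, agonal history, postmortem interval and medication records too. Plot each donor's GAPDH minus 18S Ct against integrity and pH. If cases and controls fall along one trend, tissue quality is the likely explanation. A group difference at comparable quality favors biology.

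Then do one RT on all twenty together, with equal amounts of DNase-treated RNA, random primers and a pooled no-RT control, since assays within the BDNF coding exon also detect genomic DNA. Use amplicons of about 70 to 100 bases and normalize to the geometric mean of three stable mRNAs. CYC1, UBE2D2, RPL13 and IPO8 are reasonable candidates to screen on leftover cDNA. Add RBFOX3 as a rough check on neuronal content. Diluting the cDNA about fivefold should cover this panel and leave two RTs in reserve.

Analyze the delta Ct values with RIN or pH as a covariate, and report the confidence interval, since 15% could easily be noise with ten per group. A decrease that survives this is worth believing. If the groups barely overlap in quality, adjustment can't separate disease from degradation, and you'll need better matched donors.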